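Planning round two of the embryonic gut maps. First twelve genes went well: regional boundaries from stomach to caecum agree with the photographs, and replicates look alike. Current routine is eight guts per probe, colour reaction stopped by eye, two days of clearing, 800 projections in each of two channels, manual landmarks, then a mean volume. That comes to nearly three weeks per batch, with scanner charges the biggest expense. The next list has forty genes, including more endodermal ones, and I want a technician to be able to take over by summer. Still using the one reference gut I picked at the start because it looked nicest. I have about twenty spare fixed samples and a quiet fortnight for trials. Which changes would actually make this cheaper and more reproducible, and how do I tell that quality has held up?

I'd cut scanning first, then standardise staining and replace the reference. Much of this can be tested on existing data.

1. Reconstruct old scans using every second projection. If boundaries hold, adopt 400, and try 200 for the anatomy channel.
2. Compare averages of three to six guts with the full eight. Four or five will probably suffice, keeping eight for weak or variable genes.
3. Build an average reference from 10 to 15 stage-matched guts, since one attractive specimen biases every map. Remap the first twelve genes onto it.
4. Pilot each probe, then fix its development time and temperature. Keep staining moderate, because dense precipitate distorts reconstruction, and include a control probe in every batch.
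5. Write an illustrated landmark guide, and test automatic registration on the anatomy channel.

Use twelve spares to compare old and new routines with one endodermal and one mesenchymal probe, three guts per group. Section some afterwards, since poor penetration or luminal trapping can mislead you about endoderm. Give the technician the other eight to process from your written protocol, scanning after one and two days of clearing.

If you place landmarks on the endoderm, dark stain can hide them, and its signal may map into mesenchyme and falsely overlap domains there. Try fluorescent tyramide detection if lighter staining still leaves holes in the anatomy channel. Either way, assign layers from sections, since warped maps can't reliably separate them.

Set pass criteria beforehand. Measure boundaries as a fraction of gut length, and accept changes that shift them less than your existing replicate standard deviation without increasing scatter or losing small domains. Revert any that fail.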